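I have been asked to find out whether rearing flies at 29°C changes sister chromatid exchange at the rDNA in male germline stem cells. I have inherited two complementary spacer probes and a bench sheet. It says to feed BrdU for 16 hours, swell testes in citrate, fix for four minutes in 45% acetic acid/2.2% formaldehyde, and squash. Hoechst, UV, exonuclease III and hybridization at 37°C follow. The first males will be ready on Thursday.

The 45% acetic acid is what stops me. That is the fixative for ordinary FISH, where heat opens all the DNA anyway. This job is CO-FISH, so I need single strands to appear solely where BrdU-containing DNA was nicked and digested. Four minutes sounds harmless, but it can be enough to give signal without BrdU, presumably because the exonuclease also works from acid-made breaks. I could end up recording fixation damage as exchange, or missing real exchanges under the extra color.

I will keep the four minutes and switch to 13% acetic acid/4% formaldehyde. Each milliliter takes 130 µL glacial acetic acid, 250 µL of the 16% formaldehyde stock and 620 µL water.

I also need males on BrdU-free food at both rearing temperatures, with their testes taken through everything, including UV and digestion. I won't score until those slides are essentially dark. The 13% figure comes from bench experience and may not be optimal, so if they light up, my first move is to drop the acid further and check that I can still resolve sisters.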